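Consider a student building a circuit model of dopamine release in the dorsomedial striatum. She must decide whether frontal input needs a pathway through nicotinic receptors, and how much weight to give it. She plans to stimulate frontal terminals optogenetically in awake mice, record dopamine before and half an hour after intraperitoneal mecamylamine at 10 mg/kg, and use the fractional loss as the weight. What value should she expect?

She should expect a weight near zero, which would probably delete a real pathway from her model. That injection leaves frontally evoked dopamine essentially intact, yet mecamylamine infused at the recording site removes about 60% of it. The two procedures differ in dose, delay and handling as well as route, and the reason they disagree is unsettled. Before dropping the pathway, she should infuse 2 µg/µL at 0.06 µL/min, retest after about 10 minutes of flow, and base her decision on a comparison with saline infusions in the same mice.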